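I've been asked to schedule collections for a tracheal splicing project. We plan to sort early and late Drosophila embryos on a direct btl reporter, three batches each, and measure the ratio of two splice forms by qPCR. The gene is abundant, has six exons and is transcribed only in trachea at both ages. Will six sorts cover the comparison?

One fluorescent label is choosing my cells, and labels often take in populations beyond their namesake. This one certainly does: btl marks amnioserosa, lateral ectoderm and endoderm along with trachea and midline. For a general profile, that would mean a mixture with roughly twofold trachealess enrichment, beyond repair by a midline control.

To mislead me, though, those cells must contribute to the quantity I measure. They don't transcribe this gene. Their RNA dilutes both splice forms equally, so the ratio holds even if their share of the sort changes with age.

I can keep the btl line, with no second label or midline sort. I'll book the six sorts as three sessions, each with one early and one late batch, calculate the splice ratio within each sample, and compare the ages.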